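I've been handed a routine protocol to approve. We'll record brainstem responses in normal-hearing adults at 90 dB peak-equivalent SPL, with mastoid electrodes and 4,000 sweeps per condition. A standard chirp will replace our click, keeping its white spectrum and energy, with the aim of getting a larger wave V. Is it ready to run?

We'll be staggering strong inputs that can converge on one site, and that can weaken the site's response even while improving overall alignment. Loud chirps do this at the cochlear base, probably by separating its own frequencies from low ones that also excite it.

For the loss to eat up much of the wave-V benefit, though, the low-frequency drive must be relatively strong. Pink spectra provide that, increasing the basal loss without raising the percentage apical gain.

Our spectrum is white. I expect only a slight basal reduction and a substantial net increase in wave V, which is all we want. I'll approve the protocol as written, with the standard delays and the usual broadband recording.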